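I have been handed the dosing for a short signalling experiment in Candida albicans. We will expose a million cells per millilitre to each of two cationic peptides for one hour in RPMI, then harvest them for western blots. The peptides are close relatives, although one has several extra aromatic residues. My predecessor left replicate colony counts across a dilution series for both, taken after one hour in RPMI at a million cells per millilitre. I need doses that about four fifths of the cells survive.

My first thought is to read each dose off its survival curve. Is there any reason not to?

There would be if these counts came from low-salt buffer and I were moving to a long, dilute culture in medium. The less hydrophobic peptide might then lose most of its activity, while the aromatic one might inhibit growth at its buffer killing concentration. I could not correct both by one factor, and I would want fresh curves.

But the counts were made in RPMI, at my cell density and over my exposure time. They also measure survival, which is the endpoint I care about. Whatever salt does to either peptide is already in the data, and adjusting for it would only move me away from the right dose.

So I will find the concentration giving about 80% survival on each curve and use it unchanged. I will include the usual untreated control and plate a small sample at harvest to record survival on the day. I can make up the working stocks now.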